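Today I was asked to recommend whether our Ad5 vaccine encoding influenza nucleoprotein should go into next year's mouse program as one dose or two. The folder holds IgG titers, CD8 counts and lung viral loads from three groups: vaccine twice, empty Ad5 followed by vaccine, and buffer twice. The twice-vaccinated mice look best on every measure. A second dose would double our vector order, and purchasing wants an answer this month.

The tempting move is to call the empty-Ad5 group "one dose" and order double because it did worse. But those mice met the vaccine with Ad5 immunity already in place, which usually blunts or eliminates antibody and CD8 responses to the insert and can weaken protection. A true single dose might do nearly as well as two, and nothing in this folder tests it.

What I need most is a buffer-then-vaccine group. I will request it alongside fresh runs of the other three, with matched dose, route and timing, and confirm exposure by anti-Ad5 ELISA.

The purchase should rest on twice-vaccinated minus buffer-first, using mean logs. Empty-first minus buffer-first will tell me how distorted the old comparison was. I will estimate that separately for IgG, CD8 cells and lung virus, with two-sided confidence intervals. Labs have had mixed results, and antibodies sometimes rise, as with fiber-displayed epitopes or Friend virus antigens, so I must check our own direction. If both schedules push virus below detection, I cannot call them equivalent.

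For now, I will tell purchasing that these data do not yet justify doubling the order.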